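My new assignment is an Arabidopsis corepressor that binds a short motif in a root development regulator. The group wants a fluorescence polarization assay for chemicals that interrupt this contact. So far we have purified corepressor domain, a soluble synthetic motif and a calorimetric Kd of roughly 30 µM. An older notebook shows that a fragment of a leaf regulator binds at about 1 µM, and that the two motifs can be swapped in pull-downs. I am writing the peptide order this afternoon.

The swappable motifs suggest a shared site, so I will order fluorescein on the tighter leaf fragment, keeping its tested boundaries, and leave the root peptide unlabeled. Labeled root peptide would remain mostly free unless I used tens of micromolar protein, which would blunt inhibitors, and it might not even dissolve. After checking the leaf tracer's solubility and Kd, I will add enough protein to bind half of it. Root peptide must then lower polarization toward the free-tracer value. That becomes my positive control, and I will confirm hits against the root regulator.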